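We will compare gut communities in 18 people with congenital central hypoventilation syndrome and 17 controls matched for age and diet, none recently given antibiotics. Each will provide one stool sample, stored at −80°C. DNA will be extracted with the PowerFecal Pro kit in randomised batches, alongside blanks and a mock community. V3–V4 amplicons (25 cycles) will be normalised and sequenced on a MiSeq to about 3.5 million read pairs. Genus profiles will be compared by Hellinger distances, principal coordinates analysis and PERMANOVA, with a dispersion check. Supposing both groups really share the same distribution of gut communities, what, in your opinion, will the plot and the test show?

Hellinger distances compare square-rooted relative abundances, and principal coordinates analysis displays the largest differences among samples without using group labels. PERMANOVA then asks whether the real labels explain more variation than shuffled ones.

Could sequencing noise or the day of collection create a separation? At roughly 100,000 raw pairs per sample, counting noise is small, and day-to-day changes within a person are usually smaller than differences between people. Both sources of scatter also affect the two groups alike, with extraction batches randomised, so the shuffling already accounts for them. Under your supposition, there is no group difference for them to obscure.

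I would expect two intermingled clouds of similar spread, with nearby centres and perhaps a few outlying individuals. PERMANOVA should give a pseudo-F near 1 and an R² around 0.03, the chance expectation of 1/34 for two groups totalling 35 people. The p-value will exceed 0.05 about 95% of the time, and the dispersion check will most likely be nonsignificant too. The design is sound for this comparison.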